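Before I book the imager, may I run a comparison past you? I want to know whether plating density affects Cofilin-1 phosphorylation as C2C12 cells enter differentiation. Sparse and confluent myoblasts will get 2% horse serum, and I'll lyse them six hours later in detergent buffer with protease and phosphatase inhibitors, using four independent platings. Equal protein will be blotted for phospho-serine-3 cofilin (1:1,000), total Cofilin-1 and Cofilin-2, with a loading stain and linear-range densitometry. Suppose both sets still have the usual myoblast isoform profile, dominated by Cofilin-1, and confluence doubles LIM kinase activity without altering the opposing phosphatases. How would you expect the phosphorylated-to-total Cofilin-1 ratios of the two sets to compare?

I would expect the confluent cells to have the higher phosphorylated-to-total Cofilin-1 ratio, by up to about twofold.

The phosphorylated fraction is set by the balance between LIM kinase and the phosphatases, and that turnover is fast enough to settle well within six hours. If you double the kinase and leave the phosphatases alone, the fraction rises, although it falls short of doubling as unphosphorylated cofilin is used up. In a rough first-order model, 10% phosphorylated becomes about 18%, and 30% becomes about 46%. So something like 1.5 to 1.8 times the sparse value would be reasonable, depending on where you start.

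I do pause over the phospho-serine-3 antibody, because Cofilin-2 has almost the same N-terminus and runs at almost the same position. Could it be inflating your numerator? It would have to make up a substantial share of the cofilin, and differ between the sets, to distort the comparison. That can happen after days of differentiation, but you are lysing at six hours, with both sets still dominated by Cofilin-1. Its contribution will be small, and your Cofilin-2 blot will document that anyway.

Dividing by total Cofilin-1 takes care of any difference in its abundance, and the phosphatase inhibitors will preserve the phosphorylation during lysis. Go ahead and book the imager, and compare sparse with confluent within each of the four platings on the same blot.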